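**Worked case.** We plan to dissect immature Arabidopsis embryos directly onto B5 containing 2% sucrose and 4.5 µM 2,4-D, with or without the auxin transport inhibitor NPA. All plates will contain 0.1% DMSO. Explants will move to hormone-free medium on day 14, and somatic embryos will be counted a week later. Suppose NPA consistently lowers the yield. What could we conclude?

Solvent toxicity is the usual first objection, but both groups receive the same DMSO.

A subtler concern is that newly isolated tissue meets a drug at once and is then judged by what it fails to produce. If a drug kills such tissue, the loss masquerades as a developmental block. This can happen with the auxin synthesis inhibitor yucasin, which can kill every freshly dissected embryo for reasons unknown. Yucasin experiments therefore need one inhibitor-free day, and their zeros mean nothing without confirmed survival.

That artifact requires a compound which fresh explants cannot tolerate. Our plates contain NPA, which can be applied to these explants from dissection. Acting on the same hormone does not give it yucasin's lethality.

The ordinary reading therefore stands. NPA reduces somatic embryo formation, supporting a role for auxin transport, although a final count does not identify the stage affected. Plate directly as planned, transfer on day 14, and compare yields on day 21.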